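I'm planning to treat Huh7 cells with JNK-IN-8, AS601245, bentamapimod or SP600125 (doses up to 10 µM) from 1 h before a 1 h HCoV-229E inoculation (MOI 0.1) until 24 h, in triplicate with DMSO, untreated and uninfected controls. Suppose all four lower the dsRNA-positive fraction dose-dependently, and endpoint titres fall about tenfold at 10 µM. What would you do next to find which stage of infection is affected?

Both readouts depend on healthy host cells, so I'd first consider whether toxicity could produce this pattern without a specific antiviral effect. Simple cell loss is a poor explanation. The dsRNA-positive fraction is already normalised to cell number, and losing enough cells to cut titres tenfold would be obvious in your images. Subtler sickness is possible, but less likely to explain a graded response to several chemotypes within a day. Nuclear counts and an ATP assay on treated, uninfected wells will check this cheaply.

The greater limitation is that 24 h at MOI 0.1 allows spread. Fewer dsRNA-positive cells could therefore reflect a block anywhere from entry to release.

I'd next do a single-cycle time-of-addition experiment. Synchronise infection by cold binding at an MOI of about 3, wash, and give inhibitor before inoculation only, during entry only, or from 1, 2, 4 or 6 h onwards. Include entry and polymerase inhibitors as timing references, and remember that covalent JNK-IN-8 will not wash out. At roughly 10–12 h, measure dsRNA, viral RNA, and intracellular and released infectivity. Activity that disappears with post-entry addition indicates entry, while reduced RNA after later addition indicates translation or replication. Normal RNA with less total infectivity indicates assembly, and retained intracellular infectivity indicates release.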